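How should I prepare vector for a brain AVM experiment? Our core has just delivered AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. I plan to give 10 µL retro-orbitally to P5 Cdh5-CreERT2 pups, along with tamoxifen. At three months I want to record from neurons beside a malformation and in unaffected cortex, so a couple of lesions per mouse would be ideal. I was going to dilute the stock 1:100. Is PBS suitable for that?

Dilute about thirtyfold further, to deliver 3×10⁷ GC per pup. Your 1:100 dilution delivers 1×10⁹ GC, which is small for gene delivery but causes around 60 lesions and shortens survival. Only rare initiating events are needed, with roughly one lesion per 1.6×10⁷ GC at P5, so 3×10⁷ gives about two and lets mice grow up. Using PBS with 0.001% Pluronic F-68, dilute 1:100, then 1:10, then mix three parts with seven parts diluent. These figures are provisional, so count lesions and survivors at that dose and threefold either side before committing your cohort.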